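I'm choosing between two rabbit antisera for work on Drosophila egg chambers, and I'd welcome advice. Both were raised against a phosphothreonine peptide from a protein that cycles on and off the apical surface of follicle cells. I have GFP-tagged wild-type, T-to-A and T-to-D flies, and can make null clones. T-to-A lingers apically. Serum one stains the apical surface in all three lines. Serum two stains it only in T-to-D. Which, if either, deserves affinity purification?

Keep serum two, although it seems to have the genotypes backwards. Aspartate can supply an epitope that phosphatases never remove. Wild-type protein may carry phosphate only briefly as it departs, leaving the abundant apical pool blank. Serum one looks more convincing, but its T-to-A staining suggests phosphate-independent binding or signal from endogenous proteins.

Test both sera on a blot of wild-type, phosphatase-treated, T-to-A and T-to-D protein. You want the first and last lanes strong and the others weak.

Then look inside the cells, as the lingering T-to-A suggests. Find a trafficking block that accumulates GFP internally in cultured egg chambers, and stain with and without it. Apply it equally to T-to-A and null tissue, removing any relatives that share the epitope. Quantify intensity and GFP overlap separately for apical and internal regions over independent dissections.

Purify serum two if trapped wild type gains GFP-associated staining and the negatives do not. Its T-to-D signal demonstrates detection only. This reasoning rests on one plant antibody, so run the test before spending the serum.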